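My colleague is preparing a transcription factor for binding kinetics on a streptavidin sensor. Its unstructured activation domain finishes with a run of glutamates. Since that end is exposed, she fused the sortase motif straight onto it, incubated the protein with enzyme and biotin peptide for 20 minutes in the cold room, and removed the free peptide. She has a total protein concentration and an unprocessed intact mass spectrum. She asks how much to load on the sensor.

The loading depends on how much protein carries biotin, and that may be a small share of the total. An exposed end is not necessarily a reactive one. Glutamates clustered just before the motif can slow sortase, and a short, cold incubation probably left much of this protein unreacted.

She should first deconvolute the spectrum and calculate conversion as product area divided by the summed areas of product, substrate and hydrolyzed protein. Solvent adducts count with their parent species.

If conversion is poor, the main repair is to reclone with one glycine between the glutamates and the motif, retaining the usual glycine after it. She should then react at room temperature with her intended biotin peptide concentration, sample half-hourly for four hours, and stop at the plateau. If the protein cannot survive hours, a ten-residue glycine-serine spacer may finish in about half an hour, given plenty of peptide.

Few proteins support those timings, so her own time course decides. She can set the loading after confirming that the product binds DNA like the native factor.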